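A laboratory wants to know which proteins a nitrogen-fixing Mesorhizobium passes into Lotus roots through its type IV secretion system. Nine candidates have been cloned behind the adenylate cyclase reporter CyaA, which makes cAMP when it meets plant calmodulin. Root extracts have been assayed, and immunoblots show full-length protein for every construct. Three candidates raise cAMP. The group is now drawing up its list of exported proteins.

The other six candidates belong under "inconclusive". Type IV signals usually lie at the C-terminus, so leaving that end free seems safe. Yet some substrates travel efficiently only when CyaA occupies that very end. A reporter may hide a signal or disturb folding or chaperone binding, none of which shows on a blot. Even proteins sharing a domain can prefer opposite placements.

Make CyaA–candidate and candidate–CyaA for each protein, using one promoter and backbone, with a stop codon only at the end of the fusion. Confirm expression, then inoculate roots with wild-type and secretion-mutant bacteria carrying each construct. Include a known substrate in its validated orientation, and set background from uninoculated roots and CyaA alone.

Score the orientations separately. Delivery is supported if either reproducibly exceeds background and drops clearly in the mutant. If both are expressed but negative while controls work, report "translocation not detected", with orientations and sampling times.

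Evidence for orientation effects comes from very few proteins, so only testing both will show how many this list has missed.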